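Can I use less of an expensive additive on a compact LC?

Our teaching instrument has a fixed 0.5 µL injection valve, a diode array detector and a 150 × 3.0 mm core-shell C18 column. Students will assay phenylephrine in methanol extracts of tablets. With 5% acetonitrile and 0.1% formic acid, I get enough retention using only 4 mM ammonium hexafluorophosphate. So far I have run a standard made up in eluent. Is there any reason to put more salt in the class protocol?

Best answer: A polar base held on C18 by a dilute chaotropic anion can be adequately retained and still have an unstable peak shape. Methanol amounting to less than a thousandth of the column's void volume can be enough to deform it, differently each time. Ordinary injection volume rules miss this, and your standard never tested the students' solvent.

Write 20 mM into the protocol, and have the class make their final solutions in eluent where practical. If runs become too long, add acetonitrile or warm the column instead of saving salt. The fallback for low salt with methanol is a smaller injection, but 0.5 µL on a 4.6 mm column scales to about 0.2 µL on yours, which your valve cannot deliver.

The guidance comes from nicotine on one packing, and the mechanism is unsettled, so check it. Overlay six injections of the most concentrated tablet extract, looking at width, tailing and shoulders as well as area. If they differ, compare methanol with eluent at equal load, then vary volume at constant mass to distinguish solvent effects from overload.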